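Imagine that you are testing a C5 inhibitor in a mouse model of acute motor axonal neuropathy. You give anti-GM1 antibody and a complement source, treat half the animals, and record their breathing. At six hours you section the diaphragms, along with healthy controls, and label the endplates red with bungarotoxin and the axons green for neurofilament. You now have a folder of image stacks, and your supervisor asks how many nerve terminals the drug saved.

Most of you would count the red patches that have green on them. But think of a cable chopped into short lengths. All the material is still there, although the cable is ruined. Neurofilament can look like that this soon after anti-GM1, and your count would call it saved in treated and untreated mice alike.

So ask whether the green is joined up. Establish your standards on pilot injured and healthy muscle, and then work blind. Choose a hundred or more endplates per mouse with green switched off. Switch it on, focus through the stack, and sort the terminals into unbroken branches, disconnected pieces and no stain.

Now take the unbroken group as a percentage of all three. That is your primary outcome, with one number per mouse. Report the other groups too, but never add the pieces to the healthy count.

We have only narrow evidence about when this happens, and some antibodies often clear the stain altogether, so repeat the pilot whenever your model changes. Remember also that a broken cytoskeleton does not prove permanent denervation.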